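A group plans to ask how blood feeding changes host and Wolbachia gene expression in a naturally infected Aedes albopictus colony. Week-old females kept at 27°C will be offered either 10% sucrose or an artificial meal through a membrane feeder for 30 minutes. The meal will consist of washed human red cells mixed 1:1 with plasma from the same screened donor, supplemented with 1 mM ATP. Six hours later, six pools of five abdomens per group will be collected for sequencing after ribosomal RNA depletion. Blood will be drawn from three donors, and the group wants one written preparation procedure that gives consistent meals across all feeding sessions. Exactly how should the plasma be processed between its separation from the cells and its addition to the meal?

My first thought is to heat the plasma at 56°C for 30 minutes, as many membrane-feeding protocols do. But that step mainly protects cultured parasites or viruses from complement, and nothing of that kind is being added here. The aim is to measure the response to blood, and a biting mosquito takes in unheated plasma.

Could active complement still spoil the experiment? It should not lyse the red cells, because cells and plasma come from the same donor. Wolbachia lives inside host cells, largely in the ovaries, so direct attack is unlikely. Any effect of complement on the midgut belongs to the response being measured. Nor is heating a safety measure, since it does not sterilize plasma and the donors are screened.

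Would heating improve consistency? It would remove one variable activity, but this is plasma rather than serum, and fibrinogen precipitates at about 56°C. I would be trading that variation for a turbid or protein-depleted meal, with a risk of altering the digestive and nutrient signals active at six hours.

Unheated plasma does have two practical weaknesses. Its enzymes can degrade ATP, which I can limit by adding ATP last. Its labile proteins also decay in the refrigerator, so sessions would drift unless every aliquot had the same history. That points to freezing once.

I would therefore leave the plasma unheated. Using the same anticoagulant throughout, preferably lithium heparin at a fixed tube fill, separate it within an hour of collection. Spin it again at 2,500 g for 15 minutes at room temperature to remove platelets, take the supernatant without disturbing the pellet, and freeze single-use aliquots at −80°C, keeping donors separate and leaving the plasma unfiltered.

For every session, including the first, thaw one aliquot at 37°C just until liquid and invert it to redissolve any cryoprecipitate. Mix it 1:1 with that donor's washed cells, warm for ten minutes at 37°C, and add ATP immediately before feeding.

I expect good engorgement and reproducible meals, and I am fairly confident in omitting heat, though unsure how much it would change expression. My two precautions are to give each donor two of the six blood-fed pools and to keep red cell storage time the same across sessions.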